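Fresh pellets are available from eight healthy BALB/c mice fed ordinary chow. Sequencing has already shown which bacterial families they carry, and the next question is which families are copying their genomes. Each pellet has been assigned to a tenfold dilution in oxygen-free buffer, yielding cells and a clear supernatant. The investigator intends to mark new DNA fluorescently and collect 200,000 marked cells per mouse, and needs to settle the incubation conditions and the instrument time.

Begin with one cell. It turns fluorescent only if it synthesizes DNA while EdU is present and can incorporate that analog. The labeled fraction, f, thus depends on the medium as well as the community.

Estimate f as positives over DNA-stained cells, less the corresponding ratio in a clicked no-EdU sample. At event rate r and recovery q, the sorter delivers f × r × q cells per second. Collection therefore takes 200,000/(f × r × q) seconds.

In diluted supernatant alone, f is essentially zero, probably because replication is unsupported, so no practical sorting time suffices. Broth raises f, while supernatant preserves some of the original environment. The best compromise is the least broth that labels about as well as broth alone.

For healthy mice, start with equal volumes of supernatant and reduced BHI with hemin, using 20 µM EdU anaerobically at 37°C for three hours. This ratio has limited backing, so verify it against pure broth. Because the medium enables the signal, f measures replication potential under those conditions.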